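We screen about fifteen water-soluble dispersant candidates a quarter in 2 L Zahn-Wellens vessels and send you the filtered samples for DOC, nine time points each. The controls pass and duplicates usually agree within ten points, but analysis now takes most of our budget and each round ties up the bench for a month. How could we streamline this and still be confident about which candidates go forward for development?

I'd screen each candidate in one vessel with four DOC samples, then confirm only the contenders in duplicate by oxygen uptake. That cuts the screen from about 270 analyses to 60, plus controls, and your duplicate agreement is good enough for a shortlist.

- Analyse the start, three hours, day 14 and day 28. Keep the three-hour sample because dispersants can adsorb to sludge and appear degraded.
- Freeze filtrates from days 7 and 21, sending them only when a result needs explaining.
- Share duplicate blanks and one reference across the batch.
- Shortlist candidates above 80%, drop those below 50% unless still climbing, and repeat those between. Stop any that pass by day 14.
- Treat more than about 20% removal at three hours as possible adsorption. A low value doesn't exclude polymer fragments sorbing later.

First, apply these rules to your previous rounds using only those four points. If they pick the same candidates, you have validated the shortcut for free.

To save bench space, try 500 mL vessels at the same concentrations, running two known candidates at both scales once. If analysis still costs too much, in-house COD tube tests work well for soluble products.

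Confirm the final two or three before development, since DOC removal can greatly overstate mineralisation. OECD 301F or 301B will do, but they are stricter, so a miss needn't rule out inherent biodegradability. A fairer, though unstandardised, check is sealed respirometry with 100 to 500 mg/L sludge solids, measuring oxygen uptake and initial and final DOC in the same bottles. Advance those reaching 60% of theoretical oxygen demand. Uptake below that and far behind DOC removal suggests sorption.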